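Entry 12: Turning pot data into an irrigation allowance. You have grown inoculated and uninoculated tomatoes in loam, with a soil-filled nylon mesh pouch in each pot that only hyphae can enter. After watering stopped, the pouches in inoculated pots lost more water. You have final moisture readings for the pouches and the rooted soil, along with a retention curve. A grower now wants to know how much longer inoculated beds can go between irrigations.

Measure the pouch fabric's effect on fungus-free soil before promising any extra days. As loam dries, mesh can break hydraulic contact and strand water in control pouches. Hyphae apparently bridge the break, but beds have no such break, so the treatment difference can exaggerate the saving.

1. Prepare replicate cores, 5 cm tall and at pot bulk density, with and without fabric across the middle.
2. Saturate, then dry from above. Weigh twice daily and record potentials 1.25 cm either side of mid-height.
3. Compare potential differences at similar flux over your pots' moisture range, flagging extrapolation. If the fabric changes nothing, skip the correction. Few soils have been checked.
4. Otherwise, express rooted-soil moisture as potential and locate it among the upper readings. Convert the paired lower readings to water contents for both core types.
5. Confirm that control pouches fit the fabric baseline, allowing for scatter, distance and drying rate.

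If inoculated pouches merely reach the fabric-free baseline, their depletion justifies no longer interval. Test any further drying in beds before changing schedules.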